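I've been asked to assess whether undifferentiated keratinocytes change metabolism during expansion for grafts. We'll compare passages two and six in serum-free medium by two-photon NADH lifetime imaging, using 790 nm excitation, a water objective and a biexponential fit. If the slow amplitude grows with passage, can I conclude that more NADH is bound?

I'd be assigning a whole band to one emitter. Any neighbour glowing there would lend the target its own properties. Protein spectroscopists meet this when extra emission, probably from ionized tyrosine, makes a buried tryptophan seem exposed.

My neighbour is keratin, abundant even before differentiation. It emits blue, overlaps mitochondria and has a lifetime near 1.5 ns, so a good fit would file it under bound NADH. Keratin accumulation alone could give my result.

So I couldn't conclude that yet. Interference rises steeply from about 780 nm, and I'll use 720–750 nm instead. I'll sweep 725–810 nm against fibroblasts, looking for a keratinocyte-only climb toward 1.5 ns, blot both passages for keratin, and try silencing keratin 5 with a non-targeting control. Even then, I'll call the free-to-bound ratio apparent.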